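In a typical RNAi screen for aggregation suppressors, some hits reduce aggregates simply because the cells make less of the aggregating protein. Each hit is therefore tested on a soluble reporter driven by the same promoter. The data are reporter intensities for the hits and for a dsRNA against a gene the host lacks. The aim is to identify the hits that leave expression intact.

Scale untreated expression to 1. The foreign dsRNA leaves some level c, which even one off-target match might reduce. A filter allowing a fractional drop t passes anything above c(1 − t), so real losses reach 1 − c(1 − t). A hit equaling the control has lost 1 − c, regardless of replication.

Little is known about how often c falls short. Estimate it against identically induced untreated cells, alongside a second, unrelated dsRNA. If all three agree, matching the control indicates intact expression. If only the original is low, replace it and reassess the hits.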